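When does "no change" tell me nothing? Some drugs destroy a protein by recruiting two cellular enzymes. A variant unable to recruit one can work just as well, probably because more accumulates inside cells and drives the other. The disabled arm then looks useless.

Similarly, cells missing the sorting factor AP-1 can empty their Golgi at normal speed, because cargo escapes along microtubule-dependent tubules. The delay emerges once microtubules are disrupted. Both assays count finished work without identifying the worker.

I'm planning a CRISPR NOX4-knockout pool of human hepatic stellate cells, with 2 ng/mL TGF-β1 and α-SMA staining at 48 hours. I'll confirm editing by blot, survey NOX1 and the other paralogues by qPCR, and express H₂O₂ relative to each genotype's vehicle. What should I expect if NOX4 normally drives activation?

My staining also counts only finished work, so it could look normal. NOX4 corresponds to the disabled arm and NOX1 to the one left running, and I might wrongly call activation oxidase-independent.

My controls wouldn't warn me. These knockouts can lose the induced H₂O₂ rise while producing more at rest through NOX1, whose expression holds steady as the shared subunit p22phox increases. Normalising hides the baseline, and my qPCR omits the subunit. Published results conflict, so I need to look.

I'll plot all four absolute H₂O₂ rates per mg protein and blot p22phox and NOX1's other partners. If the knockout runs high and flat, I'll transiently silence NOX1, requiring both peroxide and α-SMA induction to drop before claiming redundancy.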